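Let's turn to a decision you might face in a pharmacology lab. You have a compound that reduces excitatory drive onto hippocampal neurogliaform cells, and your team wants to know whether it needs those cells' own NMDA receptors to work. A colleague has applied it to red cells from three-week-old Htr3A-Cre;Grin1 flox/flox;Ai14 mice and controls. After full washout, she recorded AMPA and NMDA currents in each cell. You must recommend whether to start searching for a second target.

A quick average could send you hunting for a target that doesn't exist. You would see a drug response persisting in the mutants and call it receptor independent. But with this driver, only about a quarter of red cells have lost all synaptic NMDA current. Around half still have NMDA/AMPA ratios above 1, and three-week-olds are no better than one-week-olds. Yes, Nkx2.1-Cre all but abolishes the current with the same allele. That is why you calibrate every driver.

So go back to her traces. For each cell, divide the isolated NMDA peak at +50 millivolts by the AMPA peak at −70, using equal stimuli. Plot drug response against that number, and mark the lowest matched control ratio. Count the groups yourself, because my fractions rest on little evidence.

Now compare the cells with no NMDA current against the escapers above your line, from the same slices. If escapers respond normally and nulls don't, the compound probably needs the cell's own receptors. If the nulls respond too, you have a reason to look elsewhere.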